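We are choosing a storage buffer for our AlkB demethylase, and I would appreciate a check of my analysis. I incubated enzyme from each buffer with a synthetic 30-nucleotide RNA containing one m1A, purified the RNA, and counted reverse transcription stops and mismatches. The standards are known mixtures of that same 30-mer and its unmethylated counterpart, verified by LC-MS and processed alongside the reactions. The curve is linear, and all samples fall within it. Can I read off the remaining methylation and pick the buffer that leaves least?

Yes, you can. An oligonucleotide curve becomes doubtful when it is carried over to native RNA or another site, where the enzyme may copy m1A correctly at a different rate despite similar flanking bases. Your samples and standards are the same molecule, purified and copied under the same conditions. Whatever fraction escapes detection is already included in your slope.

1. For every sample and standard, calculate s = a + (1 − a)m. Use the fraction of reads covering the 3′ neighbour that end there for a, and the mismatch fraction at the site for m.

2. Fit the standards to s = b + kf, where f is the methylated fraction, b is the background and k is the slope.

3. Convert each reaction's signal using f = (s − b)/k, and subtract this from the starting fraction to find how much was removed.

4. Compare replicate reactions at equal enzyme input and incubation time.

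Pick the buffer that leaves the least m1A, provided its advantage exceeds the scatter between replicates.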